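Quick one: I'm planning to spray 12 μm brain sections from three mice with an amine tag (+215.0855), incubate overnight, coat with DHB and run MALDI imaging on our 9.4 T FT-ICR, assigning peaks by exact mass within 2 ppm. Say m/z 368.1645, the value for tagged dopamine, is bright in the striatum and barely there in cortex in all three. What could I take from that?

The arithmetic works: dopamine at 153.0790 plus 215.0855 gives 368.1645. If I imagine this assignment proving wrong despite good mass accuracy and three agreeing mice, I first suspect the step from formula to name. Octopamine is also C8H11NO2 and has a primary amine, so its tagged ion has exactly the same mass, and no resolving power would separate them.

To mislead me, though, octopamine would have to rival dopamine in signal and be concentrated in the striatum. In mouse brain it is a trace amine, roughly a hundredfold to a thousandfold or more below striatal dopamine. A plausible difference in tagging efficiency wouldn't close that gap, and the pattern matches the dense dopaminergic innervation of the striatum.

I also wonder whether regional differences in tagging or ion suppression could create the contrast, since these would repeat in every mouse. They would have to nearly erase the signal from cortex while sparing neighbouring, largely grey matter on the same section. I can believe they distort the ratio somewhat, but hardly that they produce the whole pattern.

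So I would take this as good evidence that dopamine is strongly enriched in striatum relative to cortex in all three mice. I would report the assignment as based on accurate mass and anatomy, with MS/MS against a tagged standard as an option if formal identification is needed. The intensity ratio isn't a calibrated concentration ratio, and the faint cortical signal means that dopamine is near your detection limit there, rather than absent.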